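A hasty reader, seeing that worms die sooner when a gene is silenced using a neuronal promoter, would declare that the gene acts in neurons. But transgenes using that promoter, rab-3, can switch on in the aging intestine too. The experiment implicates whichever cells express the transgene, and those may include gut cells.

More generally, the word "neuronal" records where a tool has been seen to work. At another age, or in another tissue, further cell types may contribute to the result.

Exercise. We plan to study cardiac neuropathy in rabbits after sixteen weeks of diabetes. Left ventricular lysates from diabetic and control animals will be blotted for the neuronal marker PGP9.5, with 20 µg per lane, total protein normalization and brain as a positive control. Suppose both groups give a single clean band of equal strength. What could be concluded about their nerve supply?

Solution. As with the worm, a tool's label is being taken as proof of which cells are involved. PGP9.5 takes the place of the promoter, and heart muscle is the likely counterpart of the intestine. Steady expression in muscle could conceal substantial nerve loss, leading us to dismiss a real neuropathy. Neither the clean band nor the brain control reveals which cardiac cells made the protein.

We could conclude only that total myocardial PGP9.5, also named UCHL1, is similar. In healthy mice, cardiomyocytes supply about 70–85% of it, on limited evidence, making the blot unusable for innervation. Rabbits should be suspected of the same problem until denervated tissue establishes their neuronal share. Amend the plan by saving matched pieces for sections. Co-stain PGP9.5 with troponin T and an independent nerve marker, measure the area of fibers outside myocytes relative to myocardial area, and record myocyte size. If only lysate is available, blot tyrosine hydroxylase against total protein and report it as sympathetic marker abundance.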